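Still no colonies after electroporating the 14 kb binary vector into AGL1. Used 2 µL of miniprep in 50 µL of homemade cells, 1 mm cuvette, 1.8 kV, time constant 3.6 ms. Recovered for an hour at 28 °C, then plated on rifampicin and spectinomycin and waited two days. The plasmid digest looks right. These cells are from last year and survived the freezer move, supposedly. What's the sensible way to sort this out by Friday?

I'd suspect the cells first, given their age and the move. Your 3.6 ms is also a little low (about 5 is typical), suggesting some salt, and both recovery and incubation were short.

1. Today, return the plates to 28 °C, since colonies can take three days. Confirm that the vector's bacterial marker really is spectinomycin resistance.
2. Borrow good cells if possible, and start an overnight AGL1 culture as backup.
3. Electroporate old and borrowed cells with your vector and a proven binary, plus a no-DNA control. Use 1 µL containing 50 to 100 ng, ideally desalted, with the same settings.
4. Recover for three hours at 28 °C without antibiotics. Plate a tenth and the pelleted remainder on spectinomycin (50 to 100 µg/mL), and spot some on plain LB to check survival.
5. If you can't borrow cells, make some tomorrow. Harvest at OD600 0.5 to 0.8, wash three or four times in ice-cold 10% glycerol, concentrate about a hundredfold and use immediately.

If only the new cells work, bin the old batch. If only the control plasmid works, re-prep yours and check that it has an Agrobacterium origin (pGreen needs pSoup). If nothing works despite good survival, remake the selection plates.

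Aim to plate by Tuesday for colony PCR on Friday. Wednesday is possible but tight.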